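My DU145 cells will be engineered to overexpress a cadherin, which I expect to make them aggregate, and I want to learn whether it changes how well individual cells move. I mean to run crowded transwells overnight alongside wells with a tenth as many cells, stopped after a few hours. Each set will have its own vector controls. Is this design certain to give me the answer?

It is the right design for finding out whether your result depends on the protocol, but it cannot establish individual motility by itself. A high count in the sparse, early wells could mean that the cells attach sooner.

Keep both arms, because C4-2 cells overexpressing L1CAM trail their controls in a dense, long assay and overtake them in a sparse, short one. For your cadherin, that reversal is a risk to check. L1CAM knockdown in PC3 cells also alters aggregation, yet it still lowers migration with fewer cells or less time.

Pilot both lines to find an early point with enough migrated cells to count. Then seed 2 × 10⁴ cells for that time and 2 × 10⁵ for 16 hours, using 24-well inserts with 8 µm pores. Work out cadherin over vector separately for each arm. Agreement lets you report one direction, while disagreement calls for reporting both results as dependent on conditions. Since your question concerns individual cells, book time for single-cell tracking as well.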